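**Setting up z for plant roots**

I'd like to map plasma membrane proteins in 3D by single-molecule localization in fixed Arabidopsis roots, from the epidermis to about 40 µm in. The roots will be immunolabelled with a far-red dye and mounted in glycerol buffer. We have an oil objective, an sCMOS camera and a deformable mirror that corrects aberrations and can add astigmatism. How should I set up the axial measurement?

**Best answer**

You want one height scale across a wide range of depths. Any scale based on spot shape is vulnerable there, because aberration accumulates along the path and correction removes only part of it.

In brain slices, leftover higher-order spherical aberration weakens ellipticity enough that a constant astigmatism setting can lose z encoding. Your glycerol and oil probably do likewise, which would collapse inner membranes into slabs, although cell walls make the extent hard to predict.

Plan on increasing the amplitude with depth. Measure wx − wy against z near the coverslip, simulate spots down to 40 µm with only the correctable modes subtracted, and tabulate the amplitudes that keep this curve constant. At each site, measure depth, optimize the mirror and add the listed value. Since the model omits walls, check in the root that stage steps, scaled for focal shift, produce matching z shifts.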